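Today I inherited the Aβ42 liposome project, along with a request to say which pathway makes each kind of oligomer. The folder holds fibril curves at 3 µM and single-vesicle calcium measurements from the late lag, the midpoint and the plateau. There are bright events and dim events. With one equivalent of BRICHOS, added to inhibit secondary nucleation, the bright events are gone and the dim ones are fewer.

My first impulse is to call the bright events secondary. But why would none remain? Covering fibrils should leave primary production going. BRICHOS might be disarming bright oligomers after they form, in which case they could be primary and the dim ones secondary. I need evidence that does not depend on BRICHOS.

I will add early-lag samples and more monomer concentrations, follow everything to the plateau, and compare inhibited runs at their own half-times.

Next I need separate counts. I will take normalised histograms A and B where each class dominates and fit H(n,t) = a(t)A(n) + b(t)B(n), with n as ions per event and a and b as counts. I will inspect residuals and dilute until 10–20% of vesicles respond, checking that the shapes hold.

Timing is my first real test. Does either class rise well before fibril mass M? I will fit each abundance O across concentrations with dO/dt = k₁m^p + k₂m^q·M − k₃O, where p and q are reaction orders and the fibril curves constrain M and free monomer m. An early excess over a secondary-dominated fit would point to primary formation.

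Then I will add 2% seeds and confirm that the lag mostly disappears. Whichever class is secondary should take over. A chemically unrelated secondary-nucleation inhibitor should reduce that same class and spare a primary one.

Lastly, I will add BRICHOS to an already aggregated mixture and count both classes. If bright events vanish there, it acts after formation, though I could not claim binding or disassembly.

I will assign main pathways if the answers agree, remembering that inactive oligomers are invisible to me. For now, I can report only that bright activity was abolished and its source remains open.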